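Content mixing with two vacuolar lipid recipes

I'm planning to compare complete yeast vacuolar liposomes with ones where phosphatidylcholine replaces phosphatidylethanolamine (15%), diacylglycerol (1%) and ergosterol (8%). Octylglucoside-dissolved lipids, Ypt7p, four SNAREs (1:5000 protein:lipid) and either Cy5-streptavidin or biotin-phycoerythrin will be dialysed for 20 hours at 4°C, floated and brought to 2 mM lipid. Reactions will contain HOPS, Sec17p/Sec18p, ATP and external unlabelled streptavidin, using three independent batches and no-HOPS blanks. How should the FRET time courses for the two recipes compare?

The complete liposomes should give a FRET signal that rises over minutes and levels off over roughly tens of minutes, while the phosphatidylcholine-substituted ones should stay close to their no-HOPS blanks. Phosphatidylethanolamine, diacylglycerol and ergosterol have small headgroups and help membranes adopt the nonbilayer intermediates needed for fusion. Phosphatidylcholine stabilises flat bilayers, so the substituted liposomes can still tether and pair their SNAREs but will rarely merge.

What could erase that difference is enough SNARE force to drive fusion despite unfavourable lipids, as can happen in densely loaded proteoliposomes. Here, though, 1:5000 means only roughly 15–20 copies of each SNARE on a 100 nm vesicle, with just a fraction at any contact site. At that modest density, fusion should depend strongly on both HOPS and lipid composition. Leakage won't disguise the difference either, because external unlabelled streptavidin captures escaped biotin-phycoerythrin before it can bind much Cy5-streptavidin.

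The expected contrast therefore holds: clear HOPS-dependent content mixing with the complete recipe, and a much lower initial rate and final signal, probably near background, with the substituted one. Subtract each recipe's own blank, express the curves relative to maximal FRET from a detergent-lysed sample without competitor, and compare initial rates across the three batches. The difference will measure the combined contribution of the three lipids you replaced.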